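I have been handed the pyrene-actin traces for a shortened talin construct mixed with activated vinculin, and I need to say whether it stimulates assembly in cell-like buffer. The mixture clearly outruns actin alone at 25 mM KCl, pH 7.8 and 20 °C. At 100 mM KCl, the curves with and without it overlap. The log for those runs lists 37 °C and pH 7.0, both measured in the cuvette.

I would distrust this negative if only the salt had been raised, because salt can erase talin-vinculin nucleation in a cool, alkaline buffer even when the pair works in a warm, neutral one. These runs were already at 37 °C and pH 7.0, so that explanation does not apply. The low-salt traces also tell me the preparation is active. I will divide each maximum slope by its matching actin-only slope as usual and report that this construct gives no detectable stimulation at 100 mM KCl, 37 °C and pH 7.0.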